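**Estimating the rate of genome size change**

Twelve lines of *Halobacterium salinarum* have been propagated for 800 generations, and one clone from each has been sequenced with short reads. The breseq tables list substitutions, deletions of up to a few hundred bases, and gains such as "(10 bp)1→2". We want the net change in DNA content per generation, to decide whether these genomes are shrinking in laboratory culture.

Adding up the listed gains and losses could give an answer with the wrong sign. *Halobacterium* carries active insertion sequences (IS), many of which duplicate a short target when they insert. Short reads cannot span an element, and breseq may report only the duplicated target. An apparent gain of 10 bp can therefore conceal a kilobase, enough to outweigh several deletions. Establish what each gain represents before summing.

1. Flag every short sequence going from one copy to two. Provisionally treat those of about 8–11 bp as IS insertions, including 9 bp calls that look in-frame. Changes within homopolymers or existing repeats usually reflect slippage instead.
2. Examine the reads, including clipped ends and mates. At an insertion, the two flanks lead into opposite ends of an element. At a tandem duplication, single reads contain both copies with unique sequence on either side.
3. Amplify important sites and representatives of each duplication length beside the ancestor, using unique flanking primers and enough extension time for several kilobases. An element typically adds 0.5–2 kb, occasionally over 3 kb. A tandem duplication barely moves the band.
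4. Sanger-sequence both ends of enlarged products to establish the element, its orientation and its flanking repeats. Duplication length alone cannot tell you which element's size to use.
5. Count each duplication and its associated junctions once, with a gain equal to element length plus one target length. A 1,300 bp element with a 10 bp target contributes 1,310 bp.
6. For each line, sum all gains, subtract deletions and divide by 800. Then average across lines.

Report confirmed and inferred gains separately. The length rule has been checked at few sites, and its error rate is unknown, so repeat the calculation with unresolved calls taken literally. If the sign changes, resolve more sites before concluding that the genomes are growing or shrinking.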